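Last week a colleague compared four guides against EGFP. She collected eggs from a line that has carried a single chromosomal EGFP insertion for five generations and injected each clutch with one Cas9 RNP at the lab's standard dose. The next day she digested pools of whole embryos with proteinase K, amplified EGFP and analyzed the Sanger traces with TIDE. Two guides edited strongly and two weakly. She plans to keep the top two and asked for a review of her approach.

Her approach is sound. Whole-embryo lysis misleads when the target sits on an injected plasmid, because copies in the cytoplasm probably escape editing and dilute the indel signal. That situation calls for pelleting nuclei through sucrose and using about twice the RNP. Although EGFP is foreign to zebrafish, here it is inherited on a chromosome, so the copies she amplified were already in nuclei. Fractionation would have no cytoplasmic target to remove. She can trust the lysates, keep the standard dose and proceed with her top two guides.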